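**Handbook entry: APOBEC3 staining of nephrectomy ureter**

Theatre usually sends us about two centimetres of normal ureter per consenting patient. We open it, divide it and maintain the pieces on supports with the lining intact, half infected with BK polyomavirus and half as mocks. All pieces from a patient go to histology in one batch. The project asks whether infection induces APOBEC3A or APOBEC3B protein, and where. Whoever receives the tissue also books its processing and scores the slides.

The intact lining is quiescent and differentiated, so its APOBEC3 response comes weeks after infection, when infected cells are being shed.

1. **Book fixation for about day 21, including mocks.** This is the decisive step. Day 14 tissue can stain widely for large T antigen and VP1 yet show almost no APOBEC3.
2. **Keep the booking if shedding starts.** Many infected cells remain, and the signal develops where cells leave.
3. **Check several levels for inclusions, nuclear dissolution and extrusion.** Foci are patchy, and our date is a working estimate from little evidence.
4. **Double-label with VP1, and record infected, neighbouring and distant cells against mock.** Counting only infected cells misses most responders.
5. **Run both the APOBEC3A/B/G and APOBEC3A-specific antibodies, with positive controls.** Signal from the broad reagent alone hints at APOBEC3B, and the controls expose failed staining.
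6. **Adjust the next patient's booking.** Viral antigen without extrusion or APOBEC3 probably means you stopped too soon, so go later if mocks tolerate it. Go earlier if the lining is mostly lost.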